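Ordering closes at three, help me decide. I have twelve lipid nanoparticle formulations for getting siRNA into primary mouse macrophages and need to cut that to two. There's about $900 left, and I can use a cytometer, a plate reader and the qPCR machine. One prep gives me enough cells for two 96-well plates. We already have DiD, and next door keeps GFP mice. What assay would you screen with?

Screen by GFP knockdown in macrophages from next door's mice, read on the cytometer. DiD only reports uptake, and macrophages readily eat particles that never release siRNA into the cytosol.

Before three, confirm that you can have a mouse and that the line expresses GFP in macrophages. Then order about 20 nmol each of a validated siRNA matching their GFP variant and a nontargeting control, more if your mixer needs large batches. Add a viability dye and RiboGreen if the budget allows, keeping about $150 for confirmation.

1. Make all twelve formulations with each siRNA, adding about 0.1 mol% DiD. Measure encapsulation so that you can dose equal amounts of RNA.

2. Seed about 50,000 cells per well on non-tissue-culture-treated plates, which makes lifting much easier.

3. Dose GFP siRNA at 3, 15 and 75 nM in triplicate (108 wells), and control siRNA at 75 nM in triplicate (36 wells). That leaves room for untreated cells, staining controls and a positive control such as RNAiMAX, if you can borrow some. Spread replicates across both plates and keep serum constant.

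4. Change the medium the next day and read at 72 hours, since GFP protein turns over slowly. Lift with cold PBS and 5 mM EDTA, then record median GFP in live single cells.

5. Pick the two with the best knockdown at the lowest dose, provided viability stays above about 80% of untreated and their control particles leave GFP unchanged. High DiD with little knockdown suggests poor endosomal escape.

If the mouse isn't certain by the deadline, order a validated siRNA against Hprt or Ahsa1 plus primers instead, and run qPCR on your usual cells at 24 hours, using one dose near 15 nM to contain costs. Either way, check the finalists for Tnf and Ifnb1 induction at about six hours, since an inflammatory formulation could confound your later experiments.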